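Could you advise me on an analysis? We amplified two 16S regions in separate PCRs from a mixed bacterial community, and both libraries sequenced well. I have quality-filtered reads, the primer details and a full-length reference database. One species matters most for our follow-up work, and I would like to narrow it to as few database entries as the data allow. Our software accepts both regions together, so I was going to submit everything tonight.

Submit three jobs with identical settings: the first region, the second region, and both together. Reconstruct the whole community each time.

A mixture model such as SMURF fits read counts, assuming that a reference contributes equally to every region it amplifies. It does not intersect candidate lists. When PCR favors your species in one region, the model can absorb the surplus by adding references predicted to amplify only there. Sequencing errors bring in close relatives too. Combining helps on average, but a substantial minority of species resolve better from one region.

For each output:

1. Collect every group of indistinguishable references assigned to your species.
2. Split each group's frequency equally among its members.
3. Rescale these shares to sum to one within the species, giving p.
4. Calculate ambiguity = exp(−Σ p ln p), the effective number of candidates.

Report all three values and provisionally adopt the list with the lowest. This selection rule has not been validated, so check the candidates against the other region's reads and, ideally, an isolate's full-length Sanger sequence.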